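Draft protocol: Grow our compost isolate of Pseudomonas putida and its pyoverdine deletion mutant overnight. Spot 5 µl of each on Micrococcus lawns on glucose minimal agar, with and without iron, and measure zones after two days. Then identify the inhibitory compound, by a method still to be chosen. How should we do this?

Comments: Both comparisons disable a system to test one output. Other outputs may fail too, inflating that one's importance. A mutation used to stop the viral protein Rev self-associating misleads in this way, because it also disrupts Rev's nuclear localisation.

Here, deletion and iron could each remove a separate antimicrobial, possibly through shared machinery, leaving pyoverdine wrongly named. They establish only that the pathway is needed, so identify the compound as follows.

1. Purify pyoverdine on C18, eluting with 70% acetonitrile. Dry it and check purity by HPLC.
2. Assay doses spanning natural production, with solvent and iron-saturated controls.
3. Look for pyoverdine without antagonism in other low-iron media.
4. Assay all culture fractions, including those eluting at 100% acetonitrile. Name pyoverdine only if activity follows it and realistic doses reproduce the zone.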